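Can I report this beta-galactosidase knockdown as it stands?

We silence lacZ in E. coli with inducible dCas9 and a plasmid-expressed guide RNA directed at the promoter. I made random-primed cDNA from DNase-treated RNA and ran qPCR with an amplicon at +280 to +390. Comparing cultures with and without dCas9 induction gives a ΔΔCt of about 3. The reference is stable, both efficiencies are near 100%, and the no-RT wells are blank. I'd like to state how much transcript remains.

A hasty verdict would reject your result because the amplicon sits downstream of the silencing site. That objection belongs to antisense RNA that pairs with the message. There, RNA can disappear at the paired site while downstream pieces survive, so the main amplicon should have one primer inside the targeted region and one beyond it. Reports of that effect are mixed, and anyone using antisense should check by comparing both positions.

Your guide, however, directs dCas9 to promoter DNA. It reduces how often transcription begins, and it does not pair with the message or cause it to be cut. Fewer transcripts are made, and an ordinary amplicon within the gene measures that reduction.

Keep your primers and use the standard calculation. The fraction remaining is 2^(−ΔΔCt), so 2^(−3) gives about one eighth, or roughly 88% knockdown. Work out ΔΔCt for each biological replicate and report the spread. As usual, include a non-targeting guide to show that inducing dCas9 does not lower lacZ expression by itself.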